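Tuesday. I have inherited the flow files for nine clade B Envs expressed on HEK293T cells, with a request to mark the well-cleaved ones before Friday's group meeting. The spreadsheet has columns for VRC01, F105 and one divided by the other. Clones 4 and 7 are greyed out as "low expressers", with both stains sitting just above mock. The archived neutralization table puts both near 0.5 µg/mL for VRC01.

I can't accept "low expressers" yet. Both stains probe the CD4 binding site, which glycan 197 can shield on perfectly cleaved Env, and that neutralization potency doesn't guarantee staining. I need an independent measure of quantity, so I'll restain all nine with 2G12 and PGT121. After mock subtraction, I'll divide PGT151 and each non-neutralizer (F105, b6, 39F) separately by the marker, using the same marker for cleaved and uncleaved controls. If 4 and 7 show strong PGT151 and weak non-neutralizer binding, they go forward to a confirmatory blot, whatever their old ratios say.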